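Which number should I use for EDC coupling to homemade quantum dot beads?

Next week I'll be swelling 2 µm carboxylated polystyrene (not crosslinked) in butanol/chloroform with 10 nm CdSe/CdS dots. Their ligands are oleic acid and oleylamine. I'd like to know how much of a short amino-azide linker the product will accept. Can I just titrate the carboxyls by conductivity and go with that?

That would put you about ten times too high. Your procedure parks the dots at the bead surface and takes away some two-thirds of the small-amine coupling, yet the titration number gets bigger. Borrowing a capacity from your undoped stock will overshoot too. The dots may be covering carboxyls, though that explanation is unproven.

Test the actual product with something you can attach and then cut loose:

1. Give 5 mg of loaded beads an hour with excess EDC/sulfo-NHS in MES (pH 5).
2. Switch to phosphate (pH 8) and leave overnight with 0.2 µmol N-APPA, an amine with a cleavable pyridyl disulfide.
3. Wash well, then add 4 mM TCEP for 45 minutes.
4. Spin down and read the liquid at 343 nm. In a 1 cm cuvette, each absorbance unit means 125 nmol of released 2-thiopyridone per mL.

Divide the total released by the bead mass. This recipe tops out at 40 nmol/mg, so rerun it with more N-APPA to make sure you've hit a plateau. Then size your linker reaction from the plateau value.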